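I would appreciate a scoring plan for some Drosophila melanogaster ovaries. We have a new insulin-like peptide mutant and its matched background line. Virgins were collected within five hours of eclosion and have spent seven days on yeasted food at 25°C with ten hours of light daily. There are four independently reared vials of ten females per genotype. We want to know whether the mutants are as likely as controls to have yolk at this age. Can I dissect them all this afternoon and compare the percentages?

Yes, one dissection today will answer that question. A single date can mislead when newly eclosed females are held near 11°C on short days. In that setting, yolk appears early, becomes scarce around three weeks and returns without warming, so each strain's period of deep arrest has to be found by repeated sampling. Your flies have been at 25°C, where short days do not induce that dormancy. Essentially all the controls should have yolk by now.

1. Have a colleague code the vials so that you score without knowing the genotype, and work through them in mixed order.

2. Dissect each female in saline and examine both ovaries. Count her as positive if at least one egg chamber is at stage 8 or later.

3. Note the most advanced stage, whether mature eggs are present, and any degenerating chambers. A mutant can make much less yolk than normal and still be positive.

4. Look at a few freshly emerged females as a yolk-free reference. If many week-old controls turn out negative, check the food, their health and your staging before interpreting the mutant.

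5. Report the positive count and total for each vial and genotype, along with any deaths. Give Wilson or exact binomial intervals, because the simple standard error behaves poorly near 100%.

6. If vials within each genotype agree, compare the totals with Fisher's exact test. If the negatives cluster in one vial, treat vials as the units of comparison and check that vial's condition.

Forty females per genotype can reveal a large deficit but may miss a small one. If both groups are fully positive, conclude that the mutation does not prevent yolk formation by day seven under these conditions. If mutants are clearly lower across vials, report reduced yolk incidence at that age. Neither conclusion requires additional time points.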